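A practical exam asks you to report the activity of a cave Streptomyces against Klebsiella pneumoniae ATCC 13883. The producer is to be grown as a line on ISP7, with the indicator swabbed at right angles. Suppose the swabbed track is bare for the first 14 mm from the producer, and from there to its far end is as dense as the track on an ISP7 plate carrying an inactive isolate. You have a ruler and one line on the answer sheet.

**1. When does the width of the gap beside a producer misrepresent its activity?**

It does so when there is inhibition that the gap leaves out. On ISP7, this Klebsiella strain grows close to some cave Streptomyces and is partly or completely inhibited at a greater distance. A ruler placed at the producer's edge then gives little or no gap for an active isolate.

**2. Does that apply to the plate described?**

No. The bare stretch begins at the producer, and once growth starts it equals the control all the way out. There is no growth between the producer and the inhibited region, and no weakened region beyond it. This is a single ordinary inhibition zone, and its width accounts for all the inhibition on the track.

**3. What should go on the answer sheet?**

Use the usual gap measurement, taken along the track from the edge of the Streptomyces to the start of indicator growth. Write: "Active against K. pneumoniae ATCC 13883 on ISP7, with a 14 mm inhibition zone."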